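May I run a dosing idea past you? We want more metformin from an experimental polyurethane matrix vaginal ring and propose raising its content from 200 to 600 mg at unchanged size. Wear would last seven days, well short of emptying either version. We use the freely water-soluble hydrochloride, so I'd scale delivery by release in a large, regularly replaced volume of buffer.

Check worn rings first. Silicone progesterone rings deliver almost nothing extra over about 18 days when loading rises from 375 to 1500 mg, although solvent release roughly triples. Your ring might differ, but solubility doesn't guarantee it, and a similar ceiling would make your forecast too high.

Have a few rings per loading worn for seven days, and subtract residual drug from starting content. If the high-to-low release ratio matches the buffer ratio, scale as planned. Otherwise, calibrate each loading against its own worn rings, adding a third loading if the ratio falls between 1 and the buffer's.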